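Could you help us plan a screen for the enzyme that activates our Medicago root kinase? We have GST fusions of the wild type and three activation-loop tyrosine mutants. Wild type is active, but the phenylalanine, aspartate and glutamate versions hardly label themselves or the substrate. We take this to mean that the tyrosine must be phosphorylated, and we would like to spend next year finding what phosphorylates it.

The usual move is to go straight from inactive mutants to a screen, but all your mutants share one tag. A phenylalanine mutant can fail with GST yet function with MBP, even though wild type functions with both. How commonly this happens is unknown, so test yours first.

1. Before making further substitutions, purify wild type, the phenylalanine mutant and a kinase-dead control with both tags in parallel. Remove the tag from an aliquot of each.
2. Measure both labelling reactions in their linear range with equimolar kinase.
3. Calculate (mutant rate − dead rate) / (wild-type rate − dead rate) for every format, across independent preparations.
4. Accept an in vitro requirement only if all values approach zero. If formats diverge beyond preparation scatter, postpone the screen and study aggregation, stability and loop phosphorylation.
5. Look for phosphate on that tyrosine directly, for example by mass spectrometry. Acidic replacements can inactivate a kinase even where phenylalanine is tolerated.

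Commit the year once the requirement and the modification both hold up, and you have considered autophosphorylation as the source.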